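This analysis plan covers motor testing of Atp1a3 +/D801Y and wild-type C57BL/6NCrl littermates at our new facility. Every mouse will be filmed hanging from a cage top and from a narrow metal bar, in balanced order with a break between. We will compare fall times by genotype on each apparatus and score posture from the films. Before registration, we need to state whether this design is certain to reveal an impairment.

We expect mutants to fall much sooner from the bar, with no significant difference on the cage top. The bar task as a whole is the likely reason for that contrast, though not an established one, and testing the same mice on both will settle it. We will therefore copy the full setup: a 3 mm metal rod, 36 inches long, between posts 24 inches above padding. Mice get three trials of up to 60 seconds, and reaching a post counts as success. We will report earlier falls as motor impairment and measure grip before claiming weakness.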